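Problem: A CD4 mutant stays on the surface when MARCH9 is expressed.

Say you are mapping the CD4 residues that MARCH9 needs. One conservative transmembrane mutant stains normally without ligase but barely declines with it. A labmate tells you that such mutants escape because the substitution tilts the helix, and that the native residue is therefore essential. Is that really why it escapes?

Tilt is only a possible explanation and has not been demonstrated. Nor does escape prove the residue essential: with another ligase and substrate, point mutants can resist although an all-valine segment remains susceptible.

Check CD4 by swapping its entire segment for equally long polyvaline, keeping the flanks. Measure surface staining beside wild type and your mutant, with and without MARCH9. If the swap responds, do not call any residue it changed essential. If it expresses poorly, change scaffold. If it reaches the surface but resists, confirm that another ligase downregulates it, then restore candidate residues.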